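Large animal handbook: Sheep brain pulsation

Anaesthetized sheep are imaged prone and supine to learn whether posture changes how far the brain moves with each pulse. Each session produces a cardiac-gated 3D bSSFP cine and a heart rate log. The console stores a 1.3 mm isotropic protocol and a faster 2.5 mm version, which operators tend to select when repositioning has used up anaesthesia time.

1. Use 1.3 mm for both postures. Phase-based optical flow derives movement from brightness changes, so larger voxels blending tissue and fluid may exaggerate it.
2. Reacquire any 2.5 mm scans. Above roughly 1.8 mm, estimates can run high despite identical matrices and physical smoothing, imitating a posture effect.
3. Check that boundary in sheep, because it rests on limited human evidence. Holding posture constant, image one animal twice at each resolution, and keep the protocols separate if they disagree more than the repeats do.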